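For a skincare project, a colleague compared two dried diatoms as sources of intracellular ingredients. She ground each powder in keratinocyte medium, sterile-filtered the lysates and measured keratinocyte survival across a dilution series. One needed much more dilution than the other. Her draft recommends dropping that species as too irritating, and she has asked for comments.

The ranking may reflect what dried onto the diatoms. Soluble residue, possibly culture salts, passes through filters and can make similarly tolerated algae look very different. Before rejecting either, wash both ahead of grinding. Suspend them gently at 10% w/v in isotonic medium, pellet softly and repeat with fresh medium. Then restore the volume, disrupt and retest beside the original lysates and saved washes. Evidence for keratinocytes is lacking, so look for toxic washes together with a milder extract that has kept its protein and pigment. Rank the species using the washed material.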